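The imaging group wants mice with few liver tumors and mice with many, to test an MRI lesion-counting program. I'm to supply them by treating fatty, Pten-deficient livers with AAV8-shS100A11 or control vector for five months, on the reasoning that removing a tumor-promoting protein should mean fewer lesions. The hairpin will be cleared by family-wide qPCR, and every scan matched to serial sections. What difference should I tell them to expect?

People will ask whether changing liver fat alters lesion visibility, but serial sections give us true counts regardless.

My own doubt is that the forecast assumes only one protein will be missing after months of treatment, and supports that with an RNA assay. Normal transcript levels don't guarantee normal protein levels. If something with the opposite action is also depleted, a prediction built on the target alone may fail.

In these livers, S100A10 protein can fall during continued S100A11 knockdown, even with its mRNA unchanged, and silencing S100A10 raises tumor numbers in fatty liver. That might cancel a drop in incidence, although no rescue has tested the idea. Whatever the explanation, I should expect roughly half the tumor volume and possibly no clear change in number. The imagers could wait five months for two groups with similar counts, then wrongly decide that S100A11 has nothing to do with tumors arising.

I'll tell them to plan on smaller tumors and not to rely on fewer. Since the evidence is narrow and S100A10 results differ from lab to lab, I'll also find out what happens in our colony. Seven or eight extra mice per arm will be taken at one month for S100A11 and S100A10 westerns, using paralog-specific antibodies, with RT-qPCR on the same tissue. The scanned livers will be assayed likewise, and number and volume recorded separately. If S100A10 is reduced, my handover will say that its loss may be hiding protection, and that testing this takes an S100A10-only group and a knockdown group with S100A10 restored.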